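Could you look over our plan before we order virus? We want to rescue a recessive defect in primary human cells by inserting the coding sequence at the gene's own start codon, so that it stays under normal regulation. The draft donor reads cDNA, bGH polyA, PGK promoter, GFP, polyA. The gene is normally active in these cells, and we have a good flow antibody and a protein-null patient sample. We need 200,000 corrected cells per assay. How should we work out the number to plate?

Change the donor first. PGK can drive GFP while your cDNA produces essentially nothing. The internal promoter may suppress the native one, and a polyA need not prevent that. The evidence is narrow, the mechanism is unproven and some loci tolerate this layout, so test yours if you keep it.

1. Build cDNA without its stop codon, P2A, GFP, WPRE and polyA, with no internal promoter. Both proteins then come from one transcript. Use homology arms of about 850 bp and keep the AAV genome below about 4.7 kb.
2. Pilot it in your null cells, alongside healthy, unedited and donor-only controls.
3. Stain for the missing protein and compare its intensity with healthy cells.
4. Divide the background-corrected protein-positive fraction by the GFP-positive fraction. Rely on GFP only if the answer is near one.
5. Plate 200,000 divided by the protein-positive fraction. If that fraction were 0.4, you would need 500,000 cells.

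For your untested draft donor, allow that the fraction could be near zero, in which case plating more will not help.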